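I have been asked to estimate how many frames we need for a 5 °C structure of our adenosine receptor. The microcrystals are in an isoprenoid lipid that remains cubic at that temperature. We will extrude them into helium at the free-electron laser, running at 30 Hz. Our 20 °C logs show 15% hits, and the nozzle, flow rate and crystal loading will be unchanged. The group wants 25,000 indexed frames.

I should base this budget on the cold stream's width, filmed with the X-rays on. Reusing 15% would assume that the nozzle sets that width. Chilled cubic phase can stiffen, emerge wider and gather into lumps where warm material would break off under the pulses. Each shot then crosses more crystals, and hits can roughly double. A bench extrusion would understate the change.

I will average dozens of diameters at the interaction point for each temperature and divide cold by warm to get r. Our mean number of crystals per shot is λ = −ln(1 − 0.15), or about 0.16, and the predicted cold hit fraction is H = 1 − exp(−rλ). If r were 2, that would be 28%.

The single-crystal share of hits, −(1 − H)ln(1 − H)/H, would slip from 92% to about 85%. Even so, usable frames would climb from 14% to about 23%, so I would need around 110,000 shots.

The evidence behind this is thin and the formula is rough. I will settle the request after a short cold pilot, dividing 25,000 by its indexed frames per collected frame.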